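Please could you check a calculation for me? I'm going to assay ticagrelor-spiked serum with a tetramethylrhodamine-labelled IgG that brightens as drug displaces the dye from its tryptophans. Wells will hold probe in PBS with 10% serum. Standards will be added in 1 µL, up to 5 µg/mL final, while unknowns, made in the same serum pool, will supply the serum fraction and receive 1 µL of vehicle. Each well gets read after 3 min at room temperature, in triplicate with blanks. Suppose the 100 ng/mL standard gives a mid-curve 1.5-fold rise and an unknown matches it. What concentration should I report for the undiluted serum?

The calculation depends on whether drug arriving in serum behaves like drug added as a standard, so let's follow both into the well.

In your unknown, most of the ticagrelor is bound to serum proteins, and a little may be lost to plastic. After tenfold dilution it redistributes among protein, solution and antibody. The standard arrives in vehicle, but meets the same 10% serum from the same pool and partitions in the same way. Protein binding could greatly reduce the free concentration, yet it would only bias your answer if the two routes left different amounts available. Albumin binding is reversible and generally exchanges within seconds or less, so a meaningful difference after mixing is unlikely. Serum fluorescence and vehicle effects are matched too.

Next, the drug has to bind the probe and release the dye, which might be incomplete at three minutes. Your 100 ng/mL is about 190 nM. With a typical association constant of roughly 10⁵ to 10⁶ per molar per second, that gives a response time of roughly 5 to 50 seconds, though protein binding will lengthen it. Even if the signal is still rising, standards and unknowns read at the same elapsed time will have progressed about equally, so the shortfall is built into the curve. A few seconds of timing error would shift the signal by only a few percent at most. Just keep the three minutes consistent from well to well.

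Finally, the match is at mid-curve, where the signal is informative, and the standard is expressed as a final well concentration. The 1 µL addition is common to both and would amount to only 1% in a 100 µL well.

Your unknown therefore contains 100 ng/mL in the well, and with serum making up a tenth of the volume, you should report 1,000 ng/mL, or 1.0 µg/mL (about 1.9 µM), of total ticagrelor in the undiluted serum.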